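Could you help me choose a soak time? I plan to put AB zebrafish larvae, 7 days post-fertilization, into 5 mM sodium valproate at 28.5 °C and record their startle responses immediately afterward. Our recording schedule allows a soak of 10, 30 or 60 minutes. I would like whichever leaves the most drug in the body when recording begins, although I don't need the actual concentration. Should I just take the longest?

Yes. Choosing the longest soak becomes a problem when it runs overnight. In AB larvae of this age in 5 mM valproate, whole-body levels reach a few percent of the bath at 1 hour and are about two-thirds lower by 18 hours. Labs differ on that decline, so anyone planning an overnight soak should check levels and effects at both times.

All three of your options lie between 5 and 60 minutes, when levels in these larvae are still rising. Soak for 60 minutes and record alongside your usual solvent controls.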